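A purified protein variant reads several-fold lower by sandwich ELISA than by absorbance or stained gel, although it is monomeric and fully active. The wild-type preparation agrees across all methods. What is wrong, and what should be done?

Most likely, the substitution has weakened binding of one of the ELISA antibodies, so the assay underestimates a perfectly good protein. Absorbance and gel agree, and full activity with monomeric behaviour argues against misfolding or aggregation. A single surface change can disrupt a monoclonal epitope without affecting function.

First, run fresh dilution series of variant and wild type side by side, matched by absorbance, in low-binding tubes with BSA and 0.05% Tween 20. Then coat each protein directly at 1 to 2 µg/mL and titrate the capture and detection antibodies separately, using a polyclonal or anti-tag antibody to confirm equal coating.

- If one antibody binds the variant poorly, its epitope is affected. Replace it with one against a distant region, or use a polyclonal, which usually tolerates single substitutions.

- If fresh dilutions restore the reading, the variant was probably sticking to plastic or unstable at ELISA concentrations. Keep carrier protein in every dilution, including the first.

- If both antibodies bind normally but the sandwich still reads low, coating may have masked an affinity or conformational difference. Try another pair, or compare binding to the soluble proteins by BLI or SPR. If either antibody recognises a tag or terminus, check intact mass for clipping too small to see on a gel.

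For the purified stock, use the absorbance concentration, with the extinction coefficient calculated for the variant. If you need to measure it in crude samples, the simplest fix is to keep the ELISA and use the purified variant as its own standard, checking spike recovery and dilution linearity. A fixed correction factor is only safe if the curves are parallel, and samples containing both forms need a pair that recognises them equally.

Revisit any earlier results based on this ELISA, because it would have made the variant's expression look falsely low and its specific activity falsely high.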